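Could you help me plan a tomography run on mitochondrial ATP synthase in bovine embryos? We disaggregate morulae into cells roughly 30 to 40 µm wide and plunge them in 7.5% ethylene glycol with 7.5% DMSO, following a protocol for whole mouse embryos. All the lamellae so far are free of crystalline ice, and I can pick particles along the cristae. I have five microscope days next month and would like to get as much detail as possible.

Spend the first day finding how little cryoprotectant these cells need. Your recipe was meant for an 80 µm object, and your cells are half that width or less. Any surplus reduces the contrast between ATP synthase and its surroundings, making alignment less accurate while leaving the ice flawless.

Centre the series on 2.33% of each agent. That is enough for similarly sized mouse blastomeres, for which 1.75% is too little. Bovine cells contain more lipid and may behave differently, so prepare 1.75%, 2.33%, 3.5% and your current dose. For the 2.33% grids, equilibrate for 3 minutes at 1.75% and 3 minutes at the final strength. Keep the cells apart, and aim to freeze within ten minutes of starting disaggregation.

Inspect several lamellae per condition, including some from your largest cells. Choose the weakest solution that dependably vitrifies them, and go lower if 1.75% passes.

I cannot predict how much resolution this alone will buy. Check contrast against your existing tomograms at equivalent thickness and defocus, then use the remaining days on the chosen condition.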